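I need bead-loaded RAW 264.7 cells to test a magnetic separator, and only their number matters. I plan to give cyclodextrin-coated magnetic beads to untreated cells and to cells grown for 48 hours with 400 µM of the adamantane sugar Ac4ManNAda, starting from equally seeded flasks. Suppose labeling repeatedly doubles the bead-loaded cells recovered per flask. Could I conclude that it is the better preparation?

Best answer. You are labeling live cells and then asking them to perform, so consider whether the preparation changes the performance. Experimental aids often do: anesthetic used to hold zebrafish embryos still can erase a heat reporter's response, probably by stopping muscle activity.

Your treatment does activate these macrophages without cyclodextrin, raising CD11b, CD86 and F-actin, probably through the adamantane cage. Some extra bead capture could come from that. But this misleads only someone who attributes the gain to host-guest recognition, or who needs resting cells.

You need only a count. A bead-loaded cell serves your purpose however it acquired its beads, and counting per flask already includes any slowing of growth. So yes, that result would make labeling the better preparation. Run the two groups as planned, with no tag-only or sugar-only arms, and report the yield of each procedure.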